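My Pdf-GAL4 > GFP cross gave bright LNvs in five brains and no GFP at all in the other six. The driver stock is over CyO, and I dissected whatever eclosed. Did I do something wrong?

Almost certainly you just dissected the balancer siblings too. A Pdf-GAL4/CyO parent passes the driver to half its offspring and CyO to the rest, so five bright brains and six blank ones is just what you'd expect. The bright ones show that both driver and reporter work.

Next time, sort the progeny first and dissect only straight-winged flies. Raise the cross at 25°C without crowding, because Curly can be hard to see at 18°C, and score once the wings have fully expanded. If the vial is still producing, you can confirm the explanation by dissecting three or four of each kind: straight-winged flies should glow and Curly ones shouldn't.

If some clearly straight-winged flies are still blank, check whether the UAS-GFP stock also carries a balancer, and select against that too. Failing that, suspect a nonvirgin mother and reset the cross with fresh virgins.

Have a look in the driver stock for straight-winged flies as well. If the insertion is homozygous viable, using those as parents gives every offspring the driver and saves you the sorting.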